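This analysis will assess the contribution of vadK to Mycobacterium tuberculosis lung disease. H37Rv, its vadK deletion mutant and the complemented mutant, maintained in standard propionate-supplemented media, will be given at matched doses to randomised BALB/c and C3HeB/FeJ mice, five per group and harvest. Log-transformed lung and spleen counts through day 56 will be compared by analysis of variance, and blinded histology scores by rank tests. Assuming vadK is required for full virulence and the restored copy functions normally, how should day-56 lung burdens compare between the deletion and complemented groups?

Your comparison depends on the deletion and complemented strains differing only in vadK, so the main thing I'd consider is spontaneous loss of the cell wall lipid PDIM during culture. That attenuates M. tuberculosis independently of any intended mutation. Loss in the deletion strain could exaggerate its defect, and loss in the complemented strain could hide the rescue.

To change your answer, though, PDIM-negative cells would have to take over a stock or be picked during cloning. Your medium works against that: PDIM synthesis consumes propionate-derived methylmalonyl-CoA, so propionate favours cells that keep making the lipid and removes the usual advantage of losing it. Complementation also provides a check, because restoring vadK would not repair an unrelated PDIM mutation inherited from the deletion strain. I therefore wouldn't expect PDIM loss to drive this result.

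On your assumptions, day-56 lung counts should be lower in the deletion group than in the complemented group, with the complemented group at or near H37Rv. I'd expect that direction in both mouse strains, although the size of the difference can't be predicted from the information given. The gap may be larger and the counts more variable in C3HeB/FeJ mice, which can develop necrotic, heavily colonised lesions, so estimate it within each background. Reduced burden with the deletion and restoration by complementation would support attributing the defect to vadK.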